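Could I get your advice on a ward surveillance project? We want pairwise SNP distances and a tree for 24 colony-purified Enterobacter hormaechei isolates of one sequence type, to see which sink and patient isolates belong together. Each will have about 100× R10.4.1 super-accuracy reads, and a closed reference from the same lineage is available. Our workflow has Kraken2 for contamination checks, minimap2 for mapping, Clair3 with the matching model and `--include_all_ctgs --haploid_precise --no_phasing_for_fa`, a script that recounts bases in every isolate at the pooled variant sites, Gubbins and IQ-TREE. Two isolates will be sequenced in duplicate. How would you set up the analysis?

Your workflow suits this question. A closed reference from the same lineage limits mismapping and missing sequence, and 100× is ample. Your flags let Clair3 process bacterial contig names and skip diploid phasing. What happens to a real SNP that never reaches your pooled list? The precise haploid mode discards calls labelled heterozygous, and the recount cannot revisit a site dropped in every carrier. Pure colonies would seem to prevent this, and only experimental testing of Clair3, so far limited, suggests otherwise: it sometimes gives that label to well-supported, real SNPs, for unclear reasons. Isolates could then look too close while your duplicates agree perfectly.

I would run BCFtools on the same alignments, filter each caller separately, and pool sites from both across all 24 isolates. Recount every site, requiring about 80% agreement on each strand and writing N otherwise. Because the behavior may depend on version, rerun Clair3 without the haploid option where the callers disagree. That will expose heterozygous labels, and you should restore only those SNPs backed by BCFtools and the counts. Give Gubbins a full-length chromosome alignment, then use its filtered output for distances and IQ-TREE.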